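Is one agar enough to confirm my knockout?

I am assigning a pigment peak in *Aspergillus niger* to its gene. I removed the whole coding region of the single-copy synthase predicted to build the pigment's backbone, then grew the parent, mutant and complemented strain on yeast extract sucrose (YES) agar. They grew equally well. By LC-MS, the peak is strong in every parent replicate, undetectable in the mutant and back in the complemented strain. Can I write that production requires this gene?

Check that the peak restored by complementation matches the parent's in retention time, accurate mass and fragmentation, then write it up using your YES data.

A second agar matters when you delete a regulator and want to interpret peaks that persist. For instance, *A. niger* without LaeA keeps producing asperrubrol, atromentin and JBIR86 on YES, although it needs LaeA for them on Czapek yeast autolysate (CYA) agar. The biosynthetic genes are intact in that mutant, so the growth conditions can still bring them into use. CYA is the better single medium for that experiment.

You removed the only copy of the synthase itself, and no medium can switch on a gene that is gone. Your peak also disappeared, so there is no hidden phenotype to uncover. All you needed from the agar was reliable production in the parent, and YES provided it.

Show the three extracted ion chromatograms on the same scale, give your culture conditions and detection limit, and state that production requires the gene.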